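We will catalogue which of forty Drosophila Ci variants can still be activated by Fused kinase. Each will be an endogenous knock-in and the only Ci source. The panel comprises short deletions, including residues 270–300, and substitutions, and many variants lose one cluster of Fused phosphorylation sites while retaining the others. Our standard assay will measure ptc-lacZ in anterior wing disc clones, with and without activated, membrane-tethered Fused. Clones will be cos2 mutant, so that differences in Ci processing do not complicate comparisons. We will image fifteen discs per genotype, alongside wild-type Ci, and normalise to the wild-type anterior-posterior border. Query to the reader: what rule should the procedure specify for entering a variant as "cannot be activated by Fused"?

Your label claims an inability, so the rule has to exclude other reasons for a flat response. Endogenous knock-ins avoid overexpression and masking by wild-type Ci. Fifteen discs should give useful precision if discs, rather than clones, are the replicates. The wild-type border is a reasonable scale, and scoring clones well away from it limits input from endogenous Hedgehog.

The variants themselves can change the baseline. A deletion such as 270–300 might weaken repression by Suppressor of Fused and leave ptc-lacZ near its maximum, while an unstable or transcriptionally dead protein would stay low regardless. Your measurements without Fused will flag both patterns, and neither demonstrates a specific failure to respond.

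The cos2 mutation is harder to dismiss. You include it to stop processing, but Cos2 also binds both Fused and Ci and helps bring kinase and substrate together. Membrane tethering supplies active kinase without necessarily replacing that contact. Wild-type Ci, with all its sites, might respond adequately to inefficient phosphorylation, while a variant missing one cluster might need Cos2 to get enough phosphate onto those remaining. Your wild-type control would then pass, and that variant would be reproducibly misclassified. More discs would not help.

Restoring Cos2 brings processing back, but comparing each variant with itself, with and without Fused, largely accommodates that. A response there could partly reflect stabilisation, yet would still make an unqualified negative entry unsafe. Only apparent nonresponders need this extra cross.

Enter "cannot be activated by Fused" only when the increase's upper 95% confidence limit is below 20% of the wild-type increase, both in cos2 clones and on retesting with Cos2 intact. Dependence on Cos2 is a credible, unproven risk, so record variants responding only on retesting as "responsive with Cos2 present". Mark variants that are already near maximal, or inactive throughout, as "not assessable".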